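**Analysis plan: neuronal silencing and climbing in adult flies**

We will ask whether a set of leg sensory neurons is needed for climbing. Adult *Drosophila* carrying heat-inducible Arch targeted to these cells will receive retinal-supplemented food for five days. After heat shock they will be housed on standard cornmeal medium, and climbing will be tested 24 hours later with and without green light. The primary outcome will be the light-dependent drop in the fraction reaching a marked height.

The conventional analysis would treat prefed flies as having functional Arch and read unchanged climbing as evidence that the neurons are dispensable. That reading is unsafe. In nematodes, ending retinal feeding within 3 hours of heat shock abolishes Arch-induced paralysis, whereas about 90% respond with continued feeding. Whether prefeeding suffices in our flies must therefore be checked.

We will induce one cohort containing three groups of about 15 flies: retinal throughout, no retinal at any time, and retinal ending at heat shock. At 24 hours we will calculate, for each group, the fraction climbing without green light minus the fraction climbing with it. Expression of Arch will not count as proof of function.

If the withdrawn group shows a smaller drop than the continuously fed group, we will try 3 hours of refeeding and test it again. Standard medium will be accepted only if it reproduces a clear effect seen with continuous feeding. Until then, flies will stay on retinal up to the assay, and the primary analysis will use those flies.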